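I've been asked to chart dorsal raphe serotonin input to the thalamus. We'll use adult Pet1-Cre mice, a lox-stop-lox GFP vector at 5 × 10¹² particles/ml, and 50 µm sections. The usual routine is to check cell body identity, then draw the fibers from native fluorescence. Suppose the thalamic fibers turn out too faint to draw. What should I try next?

Amplification comes to mind, but I'd be raising sensitivity while relying on a block to keep unwanted sources dark. Blocks are seldom total, and better detection finds whatever gets through. I remember this from phosphatase reporters: heat and an inhibitor are meant to silence the mouse's own enzymes, yet some unidentified kidney activity survives and passes for reporter expression.

My block is the stop cassette, and my unwanted sources are the raphe's non-serotonergic majority. Enhancing GFP will reveal their axons too, so I could award a thalamic nucleus an input it doesn't have. With these vectors, about 1–10% of labeled ascending axons can be non-serotonergic even when the cell bodies look largely right. Injected Cre-negative mice can expose leak, but can't tell me what a given fiber is.

So I'll use nickel-enhanced DAB staining for GFP only to find candidate fields. An adjacent series gets chicken anti-GFP at 1:1,000, with goat anti-serotonin transporter and rabbit anti-serotonin at 1:5,000 each, for 48 hours at 4°C. A nucleus goes on my chart only when transporter or serotonin staining stays with its green axons from one confocal plane to the next.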